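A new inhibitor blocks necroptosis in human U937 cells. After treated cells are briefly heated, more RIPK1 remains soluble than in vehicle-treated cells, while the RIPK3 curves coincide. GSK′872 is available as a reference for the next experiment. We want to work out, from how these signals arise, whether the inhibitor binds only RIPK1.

Band intensity reports protein escaping aggregation, so binding is visible only if it changes that aggregation. GSK′872 binds purified RIPK3 without detectably shifting endogenous RIPK3 in the few mouse and human cell types examined. Coinciding curves therefore cannot exclude binding, and this reference cannot validate them.

It follows that the test must move to where GSK′872 responds. Using recombinant human RIPK3 kinase domain, measure the dye-based melting shift, ΔTm = Tm(compound) − Tm(vehicle), and kinase activity. If GSK′872 changes both and the inhibitor changes neither, that domain is probably not its target.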